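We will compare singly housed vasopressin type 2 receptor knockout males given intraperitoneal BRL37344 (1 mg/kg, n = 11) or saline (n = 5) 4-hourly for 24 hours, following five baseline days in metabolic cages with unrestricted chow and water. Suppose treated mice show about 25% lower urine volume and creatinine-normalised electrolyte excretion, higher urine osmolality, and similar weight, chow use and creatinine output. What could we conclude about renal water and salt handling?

The first alternative I would consider is that repeated dosing suppresses feeding, as β3 agonists can. Mice that cannot concentrate urine pass a volume closely tied to solute load, so eating less could mimic better reabsorption. However, intake would need to fall by roughly a quarter, which your chow measurements should reveal unless spillage rose markedly. Reduced solute intake would also not readily explain higher osmolality, and the saline group shares the injection stress.

A fall in filtration could also lower excretion. Similar creatinine output shows that the denominator is stable and argues against incomplete collection, although it cannot establish unchanged GFR without a plasma measurement. With stable weight and more concentrated urine, there is little to suggest a haemodynamic disturbance large enough to dominate.

You could reasonably conclude that BRL37344 reduces renal water and electrolyte loss over 24 hours without requiring V2 receptors, most likely by increasing tubular reabsorption. Express the effect as change from each mouse's baseline against saline. The result fits greater salt uptake in the thick ascending limb and distal nephron, with improved water recovery, but does not identify the segment or transporter. Nor does it show a lasting effect, since salt excretion must eventually match intake again.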